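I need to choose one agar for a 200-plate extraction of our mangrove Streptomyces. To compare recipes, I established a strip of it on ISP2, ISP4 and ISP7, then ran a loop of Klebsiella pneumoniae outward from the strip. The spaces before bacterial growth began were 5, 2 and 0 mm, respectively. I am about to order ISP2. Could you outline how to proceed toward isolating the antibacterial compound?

Hold the order, because those numbers cannot yet rule out ISP7. On that medium, Klebsiella sometimes grows next to Streptomyces while failing at a distance. Your old plates cannot settle this, since a loop also leaves fewer cells as it travels.

1. Repeat all three media, laying down long, even swab strokes at 0.5 McFarland. Include replicate plates of each medium, equally aged, without the producer. Their streaks must be uniform.
2. Inspect the full strokes against those controls. Locate both boundaries of every cleared or weakened section, measuring from the strip's edge. Subtract to obtain lengths, and add up cleared and weakened sections separately.
3. Where inhibition lies beyond healthy growth, repeat with fresh cells swabbed toward the strip. A real zone should return in roughly the same place.
4. Make small extracts from every medium giving reproducible inhibition, and test serial dilutions alongside extracts of uninoculated agar. A distant zone alone establishes neither potency nor mechanism.
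5. Scale up the medium giving the best recoverable activity, then fractionate its extract, assaying each fraction.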